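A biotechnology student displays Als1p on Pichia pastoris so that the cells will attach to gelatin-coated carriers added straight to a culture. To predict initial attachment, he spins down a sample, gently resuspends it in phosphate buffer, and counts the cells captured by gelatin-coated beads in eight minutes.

**Why might his prediction run high?**

Als adhesins are activated by force. With Als5p, a single pelleting and gentle resuspension can almost double binding.

**What should he do instead?**

He should grow the yeast in buffered medium and slowly pipette that culture directly into the bead assay, without spinning, washing or vortexing.

**How can he tell whether his transfer is acceptable?**

The effect is unestablished for his strain, so he should perform the transfer using the culture's own medium. It passes only if binding matches that of cells that were never spun.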